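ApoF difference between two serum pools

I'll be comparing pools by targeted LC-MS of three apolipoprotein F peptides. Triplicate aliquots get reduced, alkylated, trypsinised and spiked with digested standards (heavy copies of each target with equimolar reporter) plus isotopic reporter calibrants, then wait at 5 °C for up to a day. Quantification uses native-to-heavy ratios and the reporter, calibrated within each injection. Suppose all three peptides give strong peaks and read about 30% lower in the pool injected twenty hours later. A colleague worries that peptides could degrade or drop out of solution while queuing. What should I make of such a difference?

I first ask what twenty hours could do to the ratios. Peptides can adsorb, oxidise or be cleaved at 5 °C, but the heavy copies are added before the wait and have essentially the same chemistry as the native peptides. If 30% of a peptide disappeared, both forms would fall to 0.7 and their ratio would stay put. The reporter and its isotopic calibrants also wait together, so that ratio is protected even if the reporter is lost at a different rate from the targets.

To create this difference, native peptide would need to disappear roughly 1.8% per hour faster than its heavy copy, for all three sequences. Isotope labelling offers nothing near that selectivity. Shared losses could matter if the signals approached background, but these peaks are strong.

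Could residual trypsin keep releasing peptide in the queue? Further digestion of serum would raise the later result, which is the wrong direction. Further cleavage of the standard would release heavy target and reporter together, largely cancelling in the calculation. The standards are already digested, and cleavage at 5 °C is roughly tenfold slower than at 37 °C, so I cannot see that producing a matching 30% fall in three peptides.

I would read this as a real difference, with the later pool containing about 30% less ApoF. Queue losses may reduce the raw peak areas, but the standards sharing the vial correct for them.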